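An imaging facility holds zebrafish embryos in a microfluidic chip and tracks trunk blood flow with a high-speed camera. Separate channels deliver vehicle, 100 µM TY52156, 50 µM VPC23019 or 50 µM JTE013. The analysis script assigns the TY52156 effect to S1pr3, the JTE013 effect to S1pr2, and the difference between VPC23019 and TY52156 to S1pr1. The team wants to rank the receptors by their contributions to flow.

**1. Why could the ranking be wrong even with perfect flow measurements?**

The script assumes that mammalian selectivity holds in fish. At these concentrations, TY52156 behaves as a selective S1pr1 blocker in zebrafish, so the supposed S1pr3 term probably reflects S1pr1. VPC23019 seems to inhibit S1pr1, S1pr2, S1pr3a and S1pr5a, so the subtraction isolates no single receptor. JTE013 does not reverse S1pr2 overexpression defects, so unchanged flow cannot exclude S1pr2.

**2. How should the team decide what goes into each channel?**

They should overexpress each zebrafish receptor separately by injecting mRNA at the one-cell stage. Starting amounts are 150–300 pg for s1pr1, 20 pg for s1pr2, and 300 pg for s1pr3a or s1pr5a. Once phenotypes are reproducible, they should cross every receptor with every drug and vehicle from 5.5 to 24 hours post fertilization. A treatment counts as selective when it reduces the proportion of affected embryos for just one receptor.

**3. What remains uncertain?**

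The existing evidence is slight, and rescue neither measures binding nor covers untested receptors. Each flow assignment needs genetic confirmation, such as transient CRISPR knockout.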